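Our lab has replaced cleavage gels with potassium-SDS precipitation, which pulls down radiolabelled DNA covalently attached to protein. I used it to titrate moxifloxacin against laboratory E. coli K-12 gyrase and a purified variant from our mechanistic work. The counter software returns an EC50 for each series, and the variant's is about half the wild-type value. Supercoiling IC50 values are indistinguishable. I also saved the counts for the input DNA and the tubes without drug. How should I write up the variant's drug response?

Build the report around those saved counts. Your EC50 locates the middle of each curve, however small its rise. A variant can trap very little DNA, and so resist poisoning, while showing a lower midpoint and normal inhibition of supercoiling.

Subtract the enzyme-free blank from each pellet and convert the result to a percentage of input counts. Fit each series to y = baseline + A × c^h / (EC50^h + c^h), using drug concentration c, Hill slope h and that enzyme's own drug-free baseline. The amplitude A is the maximal drug-induced trapping. Report A(variant)/A(wild type) with uncertainty from independent replicates, and put both curves on one unscaled axis.

The comparison requires saturation, equal enzyme and DNA, and similar supercoiling activity without drug. Precipitation does not distinguish single-stranded from double-stranded breaks, so confirm the top doses on a plasmid gel.

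If amplitude and potency both hold up, report sensitivity. If amplitude falls severalfold, report support for biochemical resistance and give the EC50 little weight. No cutoff has been validated, so describe a smaller decline as a partial response.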